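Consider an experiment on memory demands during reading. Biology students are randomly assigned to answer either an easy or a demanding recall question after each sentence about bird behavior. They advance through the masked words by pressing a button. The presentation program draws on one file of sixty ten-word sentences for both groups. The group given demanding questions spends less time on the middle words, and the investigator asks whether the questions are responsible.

Dismissing this speedup as an artifact of the materials would be a mistake. That suspicion is warranted when recall is made harder by adding words, because longer sentences can shorten times on their unchanged portions by about a quarter. Here both groups read the same sentences, so length cannot contribute.

Proceed with the standard model, log(RT) ~ group + (1 | participant) + (1 + group | item), and report the group effect with its confidence interval. Given random assignment, a reliable difference can be attributed to the questioning.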